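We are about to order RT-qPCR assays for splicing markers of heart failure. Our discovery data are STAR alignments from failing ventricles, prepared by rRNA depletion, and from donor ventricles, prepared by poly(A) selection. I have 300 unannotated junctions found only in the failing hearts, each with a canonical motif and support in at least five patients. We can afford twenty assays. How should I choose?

Screen before ranking. STAR can invent introns by splitting unspliced reads between nearby repeats, and rRNA-depleted libraries can carry severalfold more of these. They pass motif, overhang and recurrence filters, so they would resemble your markers.

Run EASTR on every sample. It flags junctions whose two flanks resemble each other and are repeated in the genome. Remove those alignments, compare flagged fractions between groups, and rebuild your list. Survivors remain unproven, and preparation is still confounded with disease, so test the best twenty on identically prepared RNA from both groups.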